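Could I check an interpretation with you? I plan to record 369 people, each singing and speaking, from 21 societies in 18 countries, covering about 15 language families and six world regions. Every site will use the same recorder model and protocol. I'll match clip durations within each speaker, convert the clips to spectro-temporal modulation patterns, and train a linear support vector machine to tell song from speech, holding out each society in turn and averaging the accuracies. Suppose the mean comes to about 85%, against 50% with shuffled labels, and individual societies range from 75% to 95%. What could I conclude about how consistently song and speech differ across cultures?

The obvious reading is that song and speech differ acoustically in a way that carries across cultures. The classifier never sees the society it is tested on, yet a single linear boundary gets about 85% of the clips right. The same people provide both kinds of clip, with matched durations and equipment, so voice identity, clip length and recorder offer little to exploit.

What could undo that is relatedness. A held-out society may have a neighbour or linguistic relative in the training set, and the classifier might succeed by borrowing their shared habits. For that to explain the result, most societies would need a close counterpart, and those without one should fall towards chance.

The numbers don't fit that. With 21 societies in 18 countries, at least 15 are the only sample from their country. With about 15 language families, at least nine or so are the only member of their family. Even the worst society scores 75%, so all of those must be classified well without such help. Regions are shared more widely, but each fold fits one boundary to societies from all six, and it works everywhere. Incidental similarities, such as room acoustics or accent, would also be present in both a person's song and their speech, giving little clue to the label. Relatedness might nudge the mean upwards, but it can't plausibly supply a 35-point advantage over chance.

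So the straightforward reading holds. Song and speech differ in their spectro-temporal modulation consistently enough that a rule learned from other societies transfers to every society you sampled. The categories overlap somewhat, and with roughly 18 people per society, part of the 75% to 95% spread will be sampling noise. You would have strong evidence for a widely shared acoustic distinction between singing and speaking.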